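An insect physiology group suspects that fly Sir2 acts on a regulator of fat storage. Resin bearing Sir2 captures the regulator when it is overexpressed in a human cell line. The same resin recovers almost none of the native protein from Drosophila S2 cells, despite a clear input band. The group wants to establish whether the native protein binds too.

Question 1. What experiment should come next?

Treat living S2 cells with nicotinamide before harvest, starting at 10 mM for 24 hours, and grow vehicle controls in parallel. Lyse both cold. Mix about 500 µg of each extract with 30 µg of immobilized Sir2, or with tag-only resin, overnight at 4°C without added NAD⁺. Wash five times and express recovery relative to the corresponding input.

Question 2. Why are the good input and the transfection result insufficient reassurance?

Neither shows that the native regulator still carries an acyl group. The fly cells' sirtuins may have converted it to a weakly binding product, whereas overexpression may outrun deacylation. Once the group is gone, stronger extraction or inhibitor in the lysis buffer will not bring it back.

Question 3. What would better recovery mean?

It would point toward a substrate relationship, but nicotinamide inhibits sirtuins broadly, so proof needs a direct deacylation assay. The approach has only narrow, qualitative support. In fly cells, tune the exposure by checking survival, regulator abundance and several acyl marks on the immunoprecipitated protein.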